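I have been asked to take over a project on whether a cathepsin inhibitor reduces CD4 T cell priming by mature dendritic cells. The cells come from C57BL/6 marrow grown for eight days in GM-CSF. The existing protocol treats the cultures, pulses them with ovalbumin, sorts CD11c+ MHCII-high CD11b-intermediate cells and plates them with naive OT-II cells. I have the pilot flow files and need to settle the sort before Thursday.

I should keep the existing gate and run the priming assay as planned. What I need from the sort is comparable mature DCs in the inhibitor and vehicle arms, and this gate is suited to that.

High MHCII does mislead when marrow is grown in FLT3L. There, about half of the cDC2 gate can be CD115+ CX3CR1+ precursors, which take up plenty of antigen but stimulate naive T cells weakly. With such cultures I would collect cells lacking both markers and use CD83 to judge maturity.

Ours are grown in GM-CSF, where the MHCII-high CD11b-intermediate gate already holds almost exclusively mature DCs. I have no reason to add that exclusion.

On Thursday I will sort live singlets through the same gate for both arms, titrate equal numbers of DCs against a fixed number of dye-labelled OT-II cells, and include wells without antigen. I will also check viability after treatment so that I do not mistake toxicity for impaired processing. Then I can compare the proliferation curves directly.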